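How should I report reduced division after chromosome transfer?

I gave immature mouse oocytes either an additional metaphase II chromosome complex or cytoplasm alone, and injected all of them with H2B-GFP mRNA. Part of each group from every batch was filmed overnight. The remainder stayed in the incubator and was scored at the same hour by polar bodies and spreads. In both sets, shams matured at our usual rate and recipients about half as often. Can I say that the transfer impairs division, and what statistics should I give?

Yes, you can. The time to hesitate is when an arrest has been seen only in movies. A manipulation can make oocytes more susceptible to illumination or chamber conditions, so that they fail while shams filmed beside them carry on. Your incubator oocytes were never filmed, however, and show a deficit of about the same size. Imaging cannot have caused that, and you need no additional groups.

Go ahead with the ordinary comparison. Give the number dividing and the total for each group, then report the sham proportion minus the recipient proportion. With proportions p1 and p2 and group sizes n1 and n2, its standard error is about √[p1(1−p1)/n1 + p2(1−p2)/n2]. The difference plus or minus 1.96 standard errors gives an approximate 95% confidence interval. Use a score-based interval if counts are small or proportions are near zero or one.

Present the filmed and incubator results separately, and show whether the batches agree. Then use the movies to describe chromosome behavior, remembering that any anaphases come from the subset able to divide.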